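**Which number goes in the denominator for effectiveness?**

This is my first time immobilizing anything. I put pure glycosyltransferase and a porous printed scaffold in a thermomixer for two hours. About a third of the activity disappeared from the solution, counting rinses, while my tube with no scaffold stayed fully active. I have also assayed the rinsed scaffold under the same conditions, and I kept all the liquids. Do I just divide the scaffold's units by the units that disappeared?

That works only if the leftover enzyme has the same units per milligram as it started with. A shaken scaffold can inactivate enzyme without removing it from solution, however stable your scaffold-free tube looks. Those lost units would swell your denominator.

Run a protein assay on your liquids, blanked against buffer shaken with a scaffold. Subtract the milligrams in the supernatant and rinses from the milligrams you added. Provided there is no precipitate, the difference is your bound enzyme.

Multiply that mass by your starting U/mg, and you have your denominator. Divide the scaffold's units by it for effectiveness. For yield, divide the bound mass by the mass added. Using total protein is valid here because your enzyme is pure.

The correction can be large, roughly halving the yield and doubling the effectiveness. Nobody should assume that factor is general, since the evidence is slim. Check whether your own leftover U/mg has dropped by more than replicate scatter. Until you have protein readings, your proposed ratio is only a lower bound on effectiveness.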